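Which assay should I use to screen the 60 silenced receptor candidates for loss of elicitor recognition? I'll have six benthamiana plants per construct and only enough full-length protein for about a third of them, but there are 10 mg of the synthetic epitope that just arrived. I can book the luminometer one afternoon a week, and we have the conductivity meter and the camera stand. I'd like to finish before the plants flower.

Use a luminol ROS burst assay on leaf discs with the synthetic epitope. Ten milligrams is ample, and you can save the protein for confirming hits. First check that the peptide gives a burst in unsilenced plants, trying 10 nM to 1 µM, and screen at the lowest concentration that responds strongly.

Two discs from each of six plants gives six constructs per plate, with 24 wells left for silencing controls, such as TRV:GFP, with and without peptide. That makes ten plates, or three afternoons. Stagger the silencing if you can, so each batch is read two to three weeks after inoculation.

Float 4 mm discs overnight on water in white plates. Replace the water with 100 µl containing 100 µM luminol, 10 to 20 µg/ml horseradish peroxidase and peptide, then read immediately for 45 to 60 minutes. Use L-012 if the signal is weak. Sample the leaf positions that bleach in parallel PDS plants, and normalise to each plate's controls.

Silencing is incomplete, so retest anything reduced by about half, adding flg22 to exclude a general ROS defect. Confirm hits with protein, qPCR and an independent silencing fragment.

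Conductivity and photographs are better only if the peptide kills tissue without a usable burst. Check on unsilenced plants before relying on either, since a free peptide may not kill even when its parent protein does. If only the protein works, try it in the disc assay, where small volumes may stretch it across all 60.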